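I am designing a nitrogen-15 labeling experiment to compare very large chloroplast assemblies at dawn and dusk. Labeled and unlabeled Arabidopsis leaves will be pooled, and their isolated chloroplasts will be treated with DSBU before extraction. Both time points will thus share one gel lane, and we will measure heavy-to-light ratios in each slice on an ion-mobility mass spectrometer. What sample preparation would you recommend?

The standard preparation uses digitonin, but its yield falls as chloroplasts are exposed to more DSBU, a penalty that cross-linking the finished extract doesn't carry. Neither isotope labels nor ion mobility can restore protein missing from the lane.

Hold the pooled chloroplasts in 1 mM DSBU for 2 hours, and follow with 20 minutes in 1% (w/v) SDS, all at room temperature. SDS is unconventional for complexes, but it puts more protein and identifiable cross-links in the 2–9 MDa region than milder options. Start with a large-pore gel, omit Coomassie and add 0.1% SDS to the cathode buffer. Assess the spectra, since staining will be faint.

Is this certain to recover larger assemblies? No. The advantage has had little testing, and SDS may merely retard ordinary complexes. To find out, add SDS to cleared digitonin and dodecyl maltoside extracts, and run them beside direct SDS extracts made with and without DSBU. Additional DSBU-dependent material high in the direct lane supports better recovery.

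Go ahead with SDS and those controls, and plot your ratios against apparent mass.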